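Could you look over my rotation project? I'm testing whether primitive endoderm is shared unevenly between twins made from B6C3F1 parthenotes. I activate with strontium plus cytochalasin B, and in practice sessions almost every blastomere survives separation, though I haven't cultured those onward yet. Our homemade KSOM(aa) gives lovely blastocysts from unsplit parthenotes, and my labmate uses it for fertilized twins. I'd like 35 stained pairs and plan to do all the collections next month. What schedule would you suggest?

Spend the first week choosing a medium, and hold off booking the other collections. Split parthenotes can largely fail in KSOM(aa) despite every good sign you describe. That observation comes from one lab only, but it involved your strain and homemade medium.

**Week one:** Put about 25 split pairs into SAGE 1-Step, my default, and 25 into CSC, another commercial single-step human IVF medium. Use the same activations, and add a KSOM(aa) group if you want to test yours. Run unsplit controls, remembering that their success cannot vouch for the halves. Split within five hours of cleavage and leave each cell in 75 µL, without oil, for 72 hours at 37°C in 6% CO₂ in air.

**Week two:** Work out what proportion of pairs gave two blastocysts in the better medium. Multiply its lower confidence limit by your diploid 2-cell rate, pair survival and imaging recovery. Divide 35 by that product to get your oocyte total.

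**Afterward:** Collect, then stain for SOX17, NANOG and CDX2. Check higher-to-lower sister ratios against binomial partitioning, reporting zeros separately, because small counts exaggerate imbalance.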